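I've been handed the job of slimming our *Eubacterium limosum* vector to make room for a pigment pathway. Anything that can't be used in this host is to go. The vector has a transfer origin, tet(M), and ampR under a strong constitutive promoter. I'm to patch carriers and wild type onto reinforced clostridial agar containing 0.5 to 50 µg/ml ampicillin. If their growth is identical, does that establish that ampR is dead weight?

The claim would be that a part has no use at all, while the evidence would come from just one way of using it. Whether a gene rescues a cell depends also on which compound attacks it and how the cell is growing. Even a hundredfold range of doses leaves both of those fixed.

Here I'd vary the amount of ampicillin without ever leaving ampicillin or agar. The error can only run towards undervaluing the gene, and I'd then make it permanent by cutting out our spare marker.

In fact, identical growth is what I should expect even from a good copy. In this species ampR confers no resistance on ampicillin plates, yet it protects up to about 5 µg/ml in broth and gives a narrow carbenicillin window on agar, near 15–25 µg/ml. I couldn't have deduced that, and its cause is unknown. It means that I can't reject the gene until I've tried the analogue and liquid culture.

I'll add split plates at 5, 10, 15, 20, 25 and 35 µg/ml carbenicillin, and broth series of both drugs starting at 0.5 µg/ml. For each I'll note the lowest dose that stops wild type and the highest that carriers tolerate. If a carbenicillin dose in that range yields verified fresh transformants and a clear no-DNA plate, ampR stays.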